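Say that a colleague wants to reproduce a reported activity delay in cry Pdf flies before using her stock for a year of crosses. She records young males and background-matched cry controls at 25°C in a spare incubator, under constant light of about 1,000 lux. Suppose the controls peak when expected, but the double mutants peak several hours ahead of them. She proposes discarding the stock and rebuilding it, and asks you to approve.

This result does not justify discarding it. In cry Pdf flies, a delay in dim constant light can become an apparent advance in bright light, while cry controls scarcely shift.

She should find the reported intensity and repeat there, as well as at 30 and 1,000 lux, measured at the tubes with both genotypes side by side. Have her compare circular means of day-two cosine peaks, wherever those peaks cluster. Keep the stock meanwhile, and if the delay appears under the reported lighting, go ahead with the crosses.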